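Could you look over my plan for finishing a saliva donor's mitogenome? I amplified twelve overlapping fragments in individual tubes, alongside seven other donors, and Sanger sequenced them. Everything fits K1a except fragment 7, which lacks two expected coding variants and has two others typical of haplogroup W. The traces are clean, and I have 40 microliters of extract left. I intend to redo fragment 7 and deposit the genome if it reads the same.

Test the K1a side too. Fragment 7 could reproduce because it alone came from your donor, leaving eleven wrong fragments in your submission.

1. Using the extract, never old products, re-amplify all of fragment 7, including overlaps, plus at least one fragment distinguishing K1a from W. Check every fragment if DNA allows.
2. Assign each new sequence separately.
3. If all read K1a, replace fragment 7 completely. If all read W, redo the genome. If they still disagree, investigate contamination or nuclear copies.
4. Search the other seven donors for a reciprocal exchange.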